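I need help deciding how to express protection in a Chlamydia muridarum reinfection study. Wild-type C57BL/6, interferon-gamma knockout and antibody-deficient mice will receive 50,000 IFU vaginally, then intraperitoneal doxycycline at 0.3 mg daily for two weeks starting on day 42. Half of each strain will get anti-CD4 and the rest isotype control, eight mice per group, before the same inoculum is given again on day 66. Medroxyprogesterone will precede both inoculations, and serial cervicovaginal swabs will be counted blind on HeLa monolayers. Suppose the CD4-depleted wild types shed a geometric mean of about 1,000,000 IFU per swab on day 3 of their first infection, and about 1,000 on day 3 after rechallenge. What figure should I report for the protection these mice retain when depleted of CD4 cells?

The drop from 1,000,000 to 1,000 IFU is a thousandfold, but I want to check that the second inoculum faces the same conditions as the first, apart from immunity.

An elementary body arriving on day 66 meets an epithelium prepared with medroxyprogesterone, as before. Could it also meet leftover doxycycline? Dosing ends around day 55, and the half-life in mice is a matter of hours, so eleven days allows dozens of half-lives. Inhibitory drug is very unlikely to remain. The host is about nine weeks older and its tract has been inflamed, which may shift susceptibility somewhat, but is unlikely to explain three logs. Age-matched naive mice given the same drugs would measure the age and treatment contribution.

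The organism then has time for roughly two developmental cycles before the day 3 swab. In the first infection CD4 cells were present, but a naive response would barely have started by then, so that count is a fair baseline for the depleted animals. On rechallenge it meets antibody and any remaining memory cells. Anti-CD4 can spare some tissue-resident cells, so I'd verify depletion in the genital tract before calling the protection wholly CD4-independent. Antibody collected on the swab might also neutralise some organisms before they reach the HeLa cells, but dilution and cold handling make that an unlikely source of a thousandfold difference.

I'd report about a 3 log10 reduction in day 3 shedding relative to the same mice's primary infection, equivalent to 1,000-fold or 99.9%. I'd calculate it as the mean of the paired log10 differences, with a confidence interval. The isotype group's reduction belongs alongside it to show what depletion cost, since 99.9% describes reduced shedding rather than the fraction of normal immunity retained. The later swabs will show clearance separately.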